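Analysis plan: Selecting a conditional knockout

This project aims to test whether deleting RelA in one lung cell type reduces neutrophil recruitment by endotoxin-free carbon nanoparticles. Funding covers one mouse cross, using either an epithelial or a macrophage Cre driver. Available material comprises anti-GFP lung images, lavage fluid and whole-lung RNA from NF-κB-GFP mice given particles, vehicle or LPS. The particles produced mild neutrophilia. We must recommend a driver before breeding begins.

**Basis of the choice.** Target gene induction in purified populations will determine the driver. GFP will not be required, because mild particle inflammation can leave all cell types unstained despite strongly positive LPS controls. Relying on images could therefore eliminate the right candidate. Insufficient sensitivity is the probable cause, but the evidence is narrow, so we will record how staining and transcripts compare in our line.

**Sampling.** Whole-lung qPCR, lavage chemokines and neutrophil counts will establish the peak, provisionally 12 hours. Macrophages will additionally be collected at 3 and 6 hours. Every particle, time-matched vehicle and LPS group will contain at least four independent preparations, treating pooled lungs as a single replicate.

**Fractions.** Lavaged, perfused lungs will be digested with dispase and separated by CD45. The negative fraction will be depleted of fibroblasts and assessed for pro-surfactant protein C. Lavage macrophages will be sorted to exclude neutrophils, whose Tnf and Il1b could wrongly favor the macrophage driver.

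**Calculations.** We will assay Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz.

- ΔCt equals target Ct minus the mean Ct of Actb and Hprt.
- ΔΔCt equals treated ΔCt minus mean vehicle ΔCt for that population.
- Abundance is 2^(−ΔCt), and induction is 2^(−ΔΔCt).

**Decision.** A population qualifies when several targets rise reproducibly. Particle content and baseline abundance carry no weight. Targets that remain flat across times but rise with LPS indicate no detectable response. We will choose the qualifying population whose induced genes best match the lavage chemokines. If neither accounts for the whole-lung signal, breeding will wait while we consider cells lost during isolation, including the untested type I cells.

**Interpretation.** Transcripts only suggest NF-κB involvement, so we will examine DNA binding in the selected fraction before committing to RelA. Whether those cells initiate recruitment remains for the knockout to establish.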